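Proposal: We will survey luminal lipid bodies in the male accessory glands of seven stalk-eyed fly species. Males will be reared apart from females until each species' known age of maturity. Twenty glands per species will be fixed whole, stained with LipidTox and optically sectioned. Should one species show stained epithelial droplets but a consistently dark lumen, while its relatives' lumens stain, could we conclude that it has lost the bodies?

Review: Many readers would ask whether the glands have had time to fill, but your rearing schedule covers that.

My concern is that the probe must cross tissue whose permeability may vary. Unequal delivery then looks like unequal contents. Similarly, DNA removal from sputum extracts misses bacterial DNA, probably because tough cell walls shelter it.

Your epithelial droplets would show only that dye reached the gland wall. In Drosophila, that wall can keep one species' lumen dark while others stain. I suspect that your flies could likewise yield a spurious loss.

Please code such a result as unknown, even with all twenty glands agreeing. Then puncture more, restain, and image retained secretion near the hole, handling a positive species identically. New signal would indicate poor access. Claim absence only if the opened glands stay negative, a second dye such as LysoTracker agrees, and differential interference contrast finds no similar bodies.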